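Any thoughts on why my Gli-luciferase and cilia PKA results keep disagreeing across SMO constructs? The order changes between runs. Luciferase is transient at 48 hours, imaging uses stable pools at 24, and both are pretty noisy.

Most likely the ranking is mostly noise, because an order that changes between runs means the assays haven't yet resolved your constructs. I'd work through these:

1. Expression differs between formats. Transient SMO levels vary widely, and overexpression can activate Gli without agonist. Run both assays in the same stable pools, sorted for similar, modest expression.
2. Cell state varies. Both readouts depend on cilia, so plate together, reach full confluence, starve in 0.5% serum and give 100 to 200 nM SAG for the same 24 hours.
3. The measurements are too imprecise. Use triplicate wells with Renilla normalisation, and image at least 50 cilia per condition, blind. Include wild type and empty vector every time, and treat each day as one replicate.
4. Some constructs really differ between readouts. Ciliary PKA is an early step, while luciferase accumulates and can saturate. A SAG dose response will help expose that. Also, the pseudosubstrate mutant W622A/R632A/R633A can lower a ciliary phospho-VASP PKA reporter while failing to activate transcription. This may not hold in every system, so check any similar mutants in your own cells and score the two readouts separately.

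The quickest check uses data you already have: normalise to wild type within each run and plot each assay against itself across runs. If it can't reproduce its own order, comparing it with the other is premature.

Then try three matched runs with wild type and your two most discordant constructs. If luciferase stays noisy, switch to endogenous Gli1 qPCR. Only a mismatch that repeats there is worth chasing as biology.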